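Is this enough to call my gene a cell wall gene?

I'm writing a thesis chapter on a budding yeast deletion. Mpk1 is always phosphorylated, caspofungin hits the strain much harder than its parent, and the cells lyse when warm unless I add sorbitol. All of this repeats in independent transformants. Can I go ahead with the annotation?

Not yet. An overpressurized cell with a strengthened wall behaves that way too, so you need three more results. Track the fall in A600 of washed cells in water containing Zymolyase 20T (150 µg/ml), beside parental and no-enzyme controls. Quantify internal glycerol in unstressed cultures, correcting for density. Then block glycerol synthesis by knocking out both GPD1 and GPD2 in your mutant. Annotate a wall role if it digests quickly, has normal glycerol and stays sick. If it digests slowly, hoards glycerol and recovers, your chapter is probably about glycerol homeostasis.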